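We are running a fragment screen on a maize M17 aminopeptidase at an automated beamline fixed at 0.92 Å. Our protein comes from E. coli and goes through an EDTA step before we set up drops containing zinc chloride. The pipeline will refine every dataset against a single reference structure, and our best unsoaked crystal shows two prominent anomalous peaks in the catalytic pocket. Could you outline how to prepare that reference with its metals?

Send one unsoaked crystal to a tunable beamline first, because the pipeline will copy your choice of metal into every model. Zinc seems obvious, but manganese from expression can outlast EDTA and stay in both sites. How often it does so is uncertain. At 0.92 Å either element produces peaks, and either refines acceptably as zinc.

1. Back-soak away the free zinc and measure X-ray fluorescence, checking 5.90 keV for manganese and 8.64 keV for zinc.

2. Take datasets from this crystal at 0.98 and 1.305 Å, preserving the Friedel differences.

3. Compute anomalous difference maps with refined phases to a common resolution, and use any sulfur peaks to allow for unequal noise.

4. Judge each site separately. Zinc gives a long-to-short peak ratio around 0.2, manganese gives around 1.6, and mixtures can fall between. Iron through copper also give rising peaks, so consult the spectrum.

5. Build the reference with the identified element's scattering factors and bond lengths.

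You can collect the screen meanwhile, provided the metal labels remain provisional.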